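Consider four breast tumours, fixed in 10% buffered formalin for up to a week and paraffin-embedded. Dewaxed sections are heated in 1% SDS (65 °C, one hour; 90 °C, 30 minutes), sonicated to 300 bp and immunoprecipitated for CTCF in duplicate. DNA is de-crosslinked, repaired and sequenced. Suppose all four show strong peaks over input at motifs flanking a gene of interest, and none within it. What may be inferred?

Formalin crosslinks proteins to the DNA they occupy as it penetrates the tissue. Heating in SDS loosens this heavily fixed chromatin enough to shear it, and the antibody recovers fragments that still carry recognisable CTCF. Comparison with input accounts for regions that simply extract more readily or are amplified in the tumour.

Could a week in formalin, followed by embedding, have produced a misleading pattern? Such treatment masks epitopes and damages DNA, so it mainly lowers enrichment and loses weak sites. To explain these results, it would have to create strong peaks precisely at CTCF motifs in four separate tumours, or erase strong sites inside the gene every time while sparing those on either side. Neither is plausible. The flanking peaks show that bound CTCF survived processing and was recoverable at this locus in every sample.

We may therefore infer that CTCF occupies the flanking sites in all four tumours, with no comparably strong binding within the gene. As with any bulk ChIP, this describes the average across the cells in the sections, and weak or rare binding may fall below detection. The flanking sites are good candidates for the boundaries of a domain containing the gene, particularly if their motifs point towards each other, although occupancy alone does not establish looping or insulation.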